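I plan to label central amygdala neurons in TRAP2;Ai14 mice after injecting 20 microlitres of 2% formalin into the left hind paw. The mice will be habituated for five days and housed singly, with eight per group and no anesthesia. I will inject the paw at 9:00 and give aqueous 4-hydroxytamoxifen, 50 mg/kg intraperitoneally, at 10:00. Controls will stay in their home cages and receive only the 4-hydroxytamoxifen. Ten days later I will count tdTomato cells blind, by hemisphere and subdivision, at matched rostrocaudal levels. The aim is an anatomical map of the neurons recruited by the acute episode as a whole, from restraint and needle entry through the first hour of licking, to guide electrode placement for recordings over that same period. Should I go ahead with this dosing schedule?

What gets labelled depends on CreER and 4-hydroxytamoxifen being in the same cell at the same time. Restraint, the needle and the first bout of licking should drive Fos transcription within minutes of 9:00, but the CreER protein takes an hour or more to build up and then lingers. The aqueous drug reaches the brain quickly and clears over a few hours. An injection at 10:00 should therefore meet the protein made in response to the opening events, and still be present as protein from the second phase of licking accumulates. I don't see much risk of being too late for one or too early for the other.

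The window won't close sharply at the end of your hour, so some cells responding to continuing inflammation will probably be labelled too. That would matter if you were assigning neurons to a particular phase. You are choosing where to put electrodes, and I would expect a modest tail of later activity to have little effect on that choice. The recordings will supply the timing.

The home cage controls might draw an objection, because they experience neither restraint nor a paw injection, and the central amygdala responds to both. But you have defined those as part of the episode, and they will be there when you record. Subtracting a saline-injected group would remove some of the activity you want mapped. The event that does need accounting for is the intraperitoneal injection, and both groups receive it.

Five days of habituation should keep handling-related background down, single housing prevents controls from reacting to a cagemate in pain, and omitting anesthesia avoids a stimulus that can itself recruit this nucleus. Ten days is ample for tdTomato to accumulate. Counting by hemisphere and subdivision at matched levels also means that a one-sided or tightly localized response won't be averaged away.

I am fairly confident that this will give you the map you need, and the dose is a standard one for these mice. Yes, go ahead with the schedule as written.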